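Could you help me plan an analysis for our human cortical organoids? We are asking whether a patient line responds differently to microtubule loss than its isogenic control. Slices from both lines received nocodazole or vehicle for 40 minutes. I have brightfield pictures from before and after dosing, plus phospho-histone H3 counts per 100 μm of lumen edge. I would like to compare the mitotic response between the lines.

First find out how far each line spreads. In mouse cortex, nocodazole can thin the wall and extend the apical surface roughly 1.2–1.3-fold, diluting mitoses by about a fifth. Unequal spreading could therefore mimic a mitotic difference. The evidence is mixed and may not transfer to organoids, so use your pictures.

1. Trace each lumen edge between landmarks recognizable at both times.
2. Within each line, divide the nocodazole after/before length ratio by the vehicle ratio.
3. Multiply treated densities by their own line's factor.
4. Compare the corrected responses, including each factor's uncertainty.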